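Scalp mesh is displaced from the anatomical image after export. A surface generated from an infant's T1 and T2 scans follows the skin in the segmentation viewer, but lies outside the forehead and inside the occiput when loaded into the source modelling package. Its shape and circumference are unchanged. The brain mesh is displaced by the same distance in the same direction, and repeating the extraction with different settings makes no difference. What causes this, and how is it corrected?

The cause is almost certainly a mismatch in coordinate origin between the two programs. An identical shift of both meshes means that the extraction is sound, but a translation has been omitted or applied twice.

The usual sources are:

1. FreeSurfer surface RAS has been confused with scanner RAS. For a conformed volume, these differ by the centre offset reported by mri_info --cras orig.mgz. Add this to convert surface RAS to scanner RAS, or subtract it for the reverse. MNE expects surface RAS.
2. FSL or voxel coordinates have been read as world coordinates. For FSL meshes, divide by the voxel dimensions, undo the x flip if the image affine has a positive determinant, then apply that affine.
3. The package has a cropped, padded or recentred copy of the image. Load the exact volume used for extraction.

To distinguish them, measure the shift at a clear landmark. A match to the centre offset identifies the first, while differing image dimensions or origins suggest the third. Check also that the qform and sform agree, since programs differ in which they use.

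Apply the same correction to every surface, check all three planes and left-right orientation, then redo the sensor coregistration and forward model. If the export history is unknown, fit a translation from the scalp to the visible skin and verify it on the brain mesh.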